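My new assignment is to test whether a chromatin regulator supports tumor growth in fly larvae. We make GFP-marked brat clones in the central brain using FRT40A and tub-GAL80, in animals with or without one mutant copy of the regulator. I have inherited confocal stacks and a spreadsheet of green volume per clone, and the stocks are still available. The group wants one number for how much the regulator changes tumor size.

The spreadsheet assumes that everything green is homozygous for brat. However, neuroblasts can switch off intact tub-GAL80 and transmit that state, giving labeled lineages that remain heterozygous. Tumors caused by brat can raise this background, and some chromatin mutations lower it even in one copy. My groups could therefore differ in mean volume simply through different proportions of false clones. The mechanism is unknown, so I cannot predict what our allele does and must measure it.

First, and most important, I will repeat the crosses with a channel reserved for a GAL4-independent marker distal to the FRT on the GAL80 arm. Real clones will lack it. Another UAS reporter would light up both kinds.

Second, I will keep to one GAL4 copy, as two raise background. An extra GAL80 could help if both copies sit distal to the FRT on the same arm, but I would still have to verify clones.

Third, for each genotype I will count neuroblast clones per lobe in unshocked siblings, including zeros. Ideally I will add shocked larvae lacking FLP, since leaky FLP makes real clones. Controls must match in GAL80 insertion, age, food, temperature and genetic background.

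Fourth, a colleague will call marker status from coded crops that conceal clone size. I will compare verified mutants, keep the small ones, and report failures in each group.

The old stacks allow only an estimate. For each group, f ≈ b/m, with b the background clones per lobe and m the induced count per lobe. Mutant mean volume is about (observed − f × control)/(1 − f), using wild-type clones as the control. I will bootstrap over brains and present this as a sensitivity analysis next to the raw values. It assumes normal heterozygotes and no change in background upon induction. Inducing tumors may break that second assumption, so the final number should come from the verified clones.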